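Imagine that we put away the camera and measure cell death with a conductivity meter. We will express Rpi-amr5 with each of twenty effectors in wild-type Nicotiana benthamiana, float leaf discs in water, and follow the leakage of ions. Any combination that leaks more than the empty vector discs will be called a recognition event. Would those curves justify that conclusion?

They would not, because the meter reports the same death that your eyes do. Rpi-amr5 activates this plant's NRC helpers unaided, so discs will leak whether or not the effector is recognized.

Change the tissue that you measure. Deliver sensor, effector and 35S-driven Solanum americanum NRC2 into nrc2/3/4 leaves at an OD600 of 0.2, which gives effector-dependent death by day three. Cut discs before the tissue collapses, and use sensor plus helper as your baseline. Leave flat curves as inconclusive, and retest the rising ones with an unrelated sensor and the same helper.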